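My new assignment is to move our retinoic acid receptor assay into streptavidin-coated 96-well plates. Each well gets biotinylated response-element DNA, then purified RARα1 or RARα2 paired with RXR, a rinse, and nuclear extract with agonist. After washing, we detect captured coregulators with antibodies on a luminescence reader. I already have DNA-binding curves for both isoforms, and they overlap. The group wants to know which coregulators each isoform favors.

It's tempting to fill the DNA in every well, but my curves only describe DNA binding. These wells are small pulldowns, so more receptor could mean less captured coactivator, even below saturation and despite the rinse. One common dose could reverse the isoforms' ranking. Support for such a downturn is limited, so my first plate will look for it.

With DNA, extract, volume, timing and washes finalized, I'll run seven doubling doses per isoform, scaled to the DNA per well, plus receptor-free wells. Parallel wells will report SRC-1 as my benchmark, p300 as a cross-check, a common RAR epitope and a receptor-independent DNA binder for loading. I'll give each isoform the smallest dose approaching its highest net SRC-1 reading, checking that p300 is strong too. A best reading at either edge means adding doses. Several-fold different choices are fine.

In three independent runs, with both isoforms on each plate, I'll record absolute signals and (coregulator − receptor-free signal) / receptor retained at the end. These aren't affinities, and I'll verify preferences one dose up, one dose down and in cells.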